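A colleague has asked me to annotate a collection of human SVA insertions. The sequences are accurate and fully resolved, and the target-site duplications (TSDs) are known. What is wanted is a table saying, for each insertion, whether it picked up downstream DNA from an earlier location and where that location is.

Done in a rush, this table would say "none" beside many real transductions. A 30 bp cutoff erases the smallest, which run to only 9 bp or so and are frequently the parent's own TSD. Insisting on a single alignment erases those whose relatives carried the same DNA elsewhere.

I should therefore record whatever lies between each element and its downstream TSD, however brief or repetitive. Plain tails and scattered substitutions within them don't qualify.

Nine bases cannot be placed in a whole genome, but they can be tested against a few likely parents. Subfamily and shared variants give me those parents. I then ask whether the extra bases reproduce what immediately follows a parent's tail, TSD first. With N parents and k bases, I expect roughly N/4^k accidental matches. A-rich sequence does worse, so unrelated SVA flanks are my control.

Multiple alignments need reading individually. A trailing poly(A), or one TSD pair surrounding both segment and SVA, marks a probable transduced copy. I enter the locus with neither as the origin, flag short calls, and write "unresolved" where nothing matches.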